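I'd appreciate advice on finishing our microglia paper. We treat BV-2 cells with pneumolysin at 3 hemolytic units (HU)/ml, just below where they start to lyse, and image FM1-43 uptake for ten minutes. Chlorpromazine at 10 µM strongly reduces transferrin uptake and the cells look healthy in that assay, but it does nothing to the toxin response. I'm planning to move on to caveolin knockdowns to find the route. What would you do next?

Hold off on the knockdowns and find out whether chlorpromazine plus pneumolysin permeabilizes your cells. The drug can increase this toxin's cytotoxicity, blocking uptake at a low toxin dose yet failing at a higher one. You are working near lysis, and your transferrin wells contained no toxin. The evidence is narrow and supplies no threshold for BV-2 cells, so titrate it yourself.

Try 0.375, 0.75, 1.5 and 3 HU/ml, each with and without chlorpromazine, alongside vehicle and drug-only wells. Score the percentage of propidium iodide-positive cells everywhere within your ten minutes. A dose is usable if it stimulates uptake, leaves about 95% or more of cells unstained, and shows no added injury with the drug. If none is usable, try dynasore with the same checks.

Express traces as F(t)/F(0), divide by the corresponding toxin-free trace, and compare areas within each day's experiment. Should inhibition emerge in intact cells and vanish where damage rises, your original result cannot exclude clathrin. Confirm with an unrelated treatment such as potassium depletion, again monitoring damage, before naming a route.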